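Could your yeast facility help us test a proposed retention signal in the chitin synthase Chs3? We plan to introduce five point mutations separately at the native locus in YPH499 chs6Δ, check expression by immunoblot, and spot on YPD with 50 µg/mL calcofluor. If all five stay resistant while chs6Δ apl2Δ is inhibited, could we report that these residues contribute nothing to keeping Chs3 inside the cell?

Your comparison asks a test proven on a large effect to exclude a small one. Below its detection limit, though, something and nothing look alike. Immunologists meet this with an antibody that identifies a receptor variant on donor cells but barely stains engineered cells carrying that same variant, probably because they display less of it.

Deleting APL2 gives you the equivalent of the bright donor cells. A point mutation might release only a little Chs3, and modest chitin restoration can be invisible on this plate. We don't know whether your alleles behave that way, but you could wrongly discard a real retention signal. You could report only that they give no strong suppression.

We suggest synthetic complete plates with 50 µg/mL calcofluor, which reveal partial restoration, probably because cells make more chitin on them. We would add 70 mM potassium phosphate, pH 7.0, to stop the dye precipitating. Avoid compensating with 100 µg/mL on YPD, where trafficking defects can cause sensitivity without extra chitin. Send chs6Δ apl6Δ as a weak positive, and we will include dye-free plates. Then measure chitin in any inhibited or doubtful strains before judging those residues.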